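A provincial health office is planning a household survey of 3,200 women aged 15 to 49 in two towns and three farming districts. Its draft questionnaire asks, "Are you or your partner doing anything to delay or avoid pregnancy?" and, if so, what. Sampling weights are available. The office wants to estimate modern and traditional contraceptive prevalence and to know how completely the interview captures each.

The draft question needs to be followed by a prompt for each method. Adding prompts only for withdrawal and periodic abstinence falls short, because women also leave substantial modern use unmentioned. In some places, reported implant and injectable use can double. Condoms, emergency contraception and lactational amenorrhea can also gain, while female sterilization is unlikely to move.

1. After the open question, describe and ask about every method not volunteered. Include women who denied use and women who already named something. This step matters most.
2. Refer to the past month throughout, and keep spontaneous and prompted answers in separate fields.
3. Settle the classification in advance, here treating only withdrawal and periodic abstinence as traditional.
4. Calculate the weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither, before and after prompting. Let Δ denote each change.
5. Declare the primary counting rule and report both. The modern gain is always ΔM + ΔC. The traditional gain is ΔT when each woman is assigned her most effective method, and ΔT + ΔC when any use counts.
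6. Confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the earlier and later categories to distinguish newly identified users from women adding a method.

Under most-effective-method coding, expect the modern gain to be the larger, from a couple of percentage points to ten or so, against a point or two. It may be small where modern use is already high. Under any-use coding, either group may lead in points, although proportional gains usually favor traditional methods because they start lower. State the scale.

Results from different research teams are mixed, so pilot the questions and inspect each method in each town and district. Prompted answers may include overreporting. Follow up large implant or injectable gains by comparing interviewers and asking for insertion or injection dates.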